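How much has to go right before an assay says yes? I've been reading about worms expressing the human protein APOE4, whose egg-laying neurons work badly in early adulthood. Counting dead cells or severed axons misses the trouble. The neurons persist, and the failure tracks kinks and hooks in their axons, which accumulate for unknown reasons.

Then there are fungal matings, where cell fusion is counted through colonies carrying both parents' drug resistances. In a species whose nuclei merge early, mutants unable to merge them give few colonies, although microscopy shows the cells fusing normally. Probably the fused cells stall or die.

The biology is unrelated, but each score waits for a further event, destruction or growth, and overlooks whatever stops short of it. Now for my own job.

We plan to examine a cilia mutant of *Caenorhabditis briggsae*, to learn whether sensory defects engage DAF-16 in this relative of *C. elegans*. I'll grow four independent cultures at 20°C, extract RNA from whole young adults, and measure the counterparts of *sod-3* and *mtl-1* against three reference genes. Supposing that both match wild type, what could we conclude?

My test also waits for something further: DAF-16 must act, and its action must include raising these two transcripts. Activity corresponds to the damage or the fusion, and induction to the dead neuron or the colony. I could conclude only that two genes aren't induced in whole animals. Saying that DAF-16 is uninvolved might invent a species difference.

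Indeed, *C. elegans daf-10* sensory mutants need DAF-16 for most of their extra lifespan, yet induce neither gene as young adults. Their signature, still unexplained, is mostly a lowering of repressed targets such as *dod-24*. For *C. briggsae* that is only a suspicion, and I can't assume that the markers transfer. I'll sequence the RNA and test rising and falling genes separately against orthologs from several DAF-16 target lists. Then I'll retest candidates in *daf-16* and *daf-12* null backgrounds, since DAF-12 shares some targets, comparing each double with its single null. Only changes that shrink significantly without *daf-16* will be credited to it.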